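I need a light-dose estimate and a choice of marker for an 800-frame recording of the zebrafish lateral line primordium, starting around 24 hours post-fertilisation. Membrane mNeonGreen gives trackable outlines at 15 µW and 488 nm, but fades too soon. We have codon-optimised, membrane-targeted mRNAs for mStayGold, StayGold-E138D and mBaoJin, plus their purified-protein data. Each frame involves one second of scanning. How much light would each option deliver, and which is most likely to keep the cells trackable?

Plan on mStayGold and about 12 mJ per recording. Delivered energy is power multiplied by illuminated time, so the estimate depends on the power each marker needs for trackable outlines.

At this stage, mStayGold gives about the same signal as mNeonGreen, so it needs 15 µW for 800 seconds. E138D gives about half, which means 30 µW and 24 mJ. mBaoJin is also dimmer than your standard, so allow more than 12 mJ. Purified-protein data would promise a light saving, but they do not capture how much working protein an embryo contains. A budget based on them can be twofold too small even after a cautious adjustment.

Before committing, establish your own values.

1. Use one targeting tag and codon optimisation scheme for all candidates and mNeonGreen.
2. At the one-cell stage, co-inject about 40 pg of each with about 40 pg of similarly tagged mScarlet3 mRNA as a dose reference.
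3. Collect three fields per embryo from about 20 embryos per marker under identical conditions.
4. Correct both channels for laser-off background, take mean green divided by mean red, and average by embryo. Test differences with Kruskal–Wallis followed by Dunn's tests.
5. Express each mean ratio relative to mNeonGreen's as B, using 1 where they cannot be distinguished. Below saturation, power is 15 µW/B and energy is 12 mJ/B.
6. Check that this power gives your usual counts and trackable outlines.
7. Record 800 frames in triplicate at several powers, normalise to the first frame, and compare markers that start equally bright. Measure power after the objective and record the scan area. Zooming to a quarter of the area quadruples the dose per unit area.

All three should last longer than mNeonGreen. Even E138D at doubled power may keep about half its signal or more, but bleaching benchmarks are lightly replicated and come from one system. Let step 7 decide whether the final frames are usable, and remeasure brightness if you record well into later stages.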